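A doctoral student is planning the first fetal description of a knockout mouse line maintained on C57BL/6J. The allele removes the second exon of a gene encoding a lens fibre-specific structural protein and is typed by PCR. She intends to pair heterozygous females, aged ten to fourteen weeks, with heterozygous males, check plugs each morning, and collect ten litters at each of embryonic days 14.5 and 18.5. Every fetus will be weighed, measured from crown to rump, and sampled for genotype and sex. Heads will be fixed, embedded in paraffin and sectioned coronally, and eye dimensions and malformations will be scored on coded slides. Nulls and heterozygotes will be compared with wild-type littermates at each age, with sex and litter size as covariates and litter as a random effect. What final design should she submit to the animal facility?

Ten C57BL/6J litters should provide roughly seventy to eighty fetuses at each age, including about eighteen nulls and as many wild types. That is adequate for a first description, although subtle or rare defects could escape it. Selective loss of nulls before collection is unlikely, because a structural protein confined to lens fibres should have no bearing on survival, and the genotype counts would expose a large deficit.

The strain itself produces occasional small or absent eyes, especially in females, which could be mistaken for a knockout effect. Wild-type littermates share that tendency, however, and sex is already in the model. Variation in conception time is largely absorbed by comparison within litters, with weight and crown-rump length available to distinguish a small eye from a small fetus.

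Between uterus and slide, the lens may shrink, crack or be cut obliquely. Fetal lenses are much softer than adult ones and usually section acceptably in paraffin, while coded littermate slides show what processing alone produces. Maternal tissue carried into a genotyping sample could make a homozygote appear heterozygous, but ordinary rinsing and sampling from the fetus itself make this a small risk. The deleted allele might also yield a shortened protein if splicing preserves the reading frame. That would affect a later account of mechanism without invalidating a description of the line, and heterozygotes are already examined separately. Both ages follow primary fibre elongation, so normal lenses would be informative even if cataract develops after birth.

She should submit the design as it stands, with timed heterozygous matings, ten litters each at embryonic days 14.5 and 18.5, measurement and typing of every fetus, coded coronal histology and the planned mixed model.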